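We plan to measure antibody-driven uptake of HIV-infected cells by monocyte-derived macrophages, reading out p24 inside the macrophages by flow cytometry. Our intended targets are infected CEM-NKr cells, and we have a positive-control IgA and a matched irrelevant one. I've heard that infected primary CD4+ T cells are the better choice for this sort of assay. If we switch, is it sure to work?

No, the advantage is known for primary monocytes, varies between labs, and isn't established for macrophages.

A macrophage scores when it acquires target p24, so specific uptake equals percent positive with active antibody minus percent positive with irrelevant antibody. If a target yields no antibody-driven uptake, as CEM-NKr can with monocytes, both terms are background. The difference is then zero, however good the antibody.

Measure that difference for both targets with the same macrophages, gating on no-antibody wells. Keep a target that beats background, and try primary cells first if you can't compare.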